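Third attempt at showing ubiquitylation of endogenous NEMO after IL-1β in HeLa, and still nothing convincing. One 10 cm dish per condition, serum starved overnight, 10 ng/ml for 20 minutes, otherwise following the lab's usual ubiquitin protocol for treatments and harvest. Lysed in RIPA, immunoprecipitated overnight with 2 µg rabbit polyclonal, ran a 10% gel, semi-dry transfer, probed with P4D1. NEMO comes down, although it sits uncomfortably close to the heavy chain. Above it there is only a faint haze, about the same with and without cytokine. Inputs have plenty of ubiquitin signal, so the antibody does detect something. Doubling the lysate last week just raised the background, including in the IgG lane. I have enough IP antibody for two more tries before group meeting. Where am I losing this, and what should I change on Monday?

My best bet is that you lose it at lysis and IP. Little NEMO is modified, deubiquitylases stay active in RIPA, and NEMO binds other proteins' chains, which can mask its own. In order, I would fix these:

1. Lysis. Boil in 1% SDS, shear, and dilute tenfold into Triton buffer with 20 mM fresh NEM. Preclear, and return to your original lysate amount.
2. Pretreatment. If the usual protocol includes MG132, omit it. These chains are not degradative, and proteasome inhibition drains the free ubiquitin needed to build them while raising background.
3. Detection. Use a gradient gel, wet transfer and an antibody against linear (M1) ubiquitin. Probe NEMO with a conformation-specific secondary to avoid the heavy chain.
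4. Timing. Twenty minutes may be past the peak.

On Monday, spend no IP antibody. Run lysates at 0, 5, 10 and 20 minutes for phospho-IKK and IκBα. If IκBα does not fall without MG132, replace the cytokine. Otherwise, do one denaturing IP at the earliest strong phospho-IKK time, with unstimulated and IgG controls.

If that is blank, save the last aliquot, pull down with an M1-selective TUBE from native lysate containing NEM, and blot for NEMO. Look for a few discrete shifted bands that collapse with USP2.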